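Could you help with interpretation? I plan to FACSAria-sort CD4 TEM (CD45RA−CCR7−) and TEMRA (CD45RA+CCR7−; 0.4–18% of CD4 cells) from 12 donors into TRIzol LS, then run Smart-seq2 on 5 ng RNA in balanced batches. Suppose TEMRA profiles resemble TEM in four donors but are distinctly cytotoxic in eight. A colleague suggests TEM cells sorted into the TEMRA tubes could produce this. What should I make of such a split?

The colleague's concern deserves sizing, because only CD45RA separates these gates and its expression is continuous. Identical sorting also does not guarantee that errors cancel across donors. As a rough illustration, if TEM make up 20% of CD4 cells and 1% of them stray into the TEMRA gate, they would supply half of a 0.4% population but only about 1% of an 18% population. Donors with few TEMRA are therefore the most exposed.

However, erasing a cytotoxic signature takes much more contamination than weakening it. If true TEMRA express GZMB or PRF1 at ten times the TEM level, a half-and-half mixture still shows a 5.5-fold excess, assuming similar RNA content per cell. Bringing that below twofold requires about 90% TEM. A purity-mode sort with singlet gating and a gap between the CD45RA gates should be far cleaner than that, even for a rare population. Misplaced TEM could blunt the signature, but are unlikely to abolish it in four donors.

The rarest gates could also collect naive cells with weak CCR7 staining. These would add LEF1, SELL and CCR7 transcripts and move the profile towards naive cells, so they explain a close resemblance to TEM poorly. Equal RNA input and balanced batches likewise leave little reason for library preparation to create the split.

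The likeliest reading is real donor variation in what the CD4 TEMRA gate contains. Eight donors have a substantial cytotoxic population, while in four the CD45RA-positive cells are mostly TEM-like. Larger TEMRA fractions in the cytotoxic donors would fit clonal expansion, for example after CMV infection, so a correlation with frequency would not itself indicate an artefact. Bulk RNA cannot distinguish more cytotoxic cells from higher expression per cell, but staining for GPR56, granzyme B and perforin would, and post-sort reanalysis would document purity.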